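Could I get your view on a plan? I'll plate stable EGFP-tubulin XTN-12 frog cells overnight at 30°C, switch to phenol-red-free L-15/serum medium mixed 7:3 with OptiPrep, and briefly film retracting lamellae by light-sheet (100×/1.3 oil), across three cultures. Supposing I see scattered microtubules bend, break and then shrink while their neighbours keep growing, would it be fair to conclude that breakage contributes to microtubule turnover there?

Let's start with what the camera responds to, which is fluorescent tubulin within a thin focal region. We could get an apparent break if a buckling microtubule arched out of focus. But lamellae are generally under a micrometre thick, and an arch wouldn't give us two ends that separate and then shorten. If we follow those ends over successive frames, we have a real break.

Next, could our light be doing the cutting? Excited fluorophores generate reactive species that can sever microtubules, so let's imagine there were no natural breakage at all. We'd then expect breaks to accumulate with exposure, affect straight stretches too, and come with bleaching and stalled growth across the illuminated area. Instead, we have scattered microtubules bending first and then breaking, while equally illuminated neighbours keep growing. Light would have to cause nearly all those breaks while sparing everything nearby. It might tip an occasional strained lattice over, but brief light-sheet imaging of EGFP makes that an unlikely main cause.

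What about the medium? We have about 18% iodixanol, which raises the refractive index and stays largely outside the cells. OptiPrep has a modest osmolality, so we aren't imposing the hypertonic shock that concentrated sucrose would, and continued growth again argues against serious stress.

So yes, we can fairly conclude that breakage contributes to microtubule turnover in these retracting lamellae, since we see it followed by polymer loss. To say how much it contributes, we'd compare the length lost after breaks with that lost through ordinary end shortening.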